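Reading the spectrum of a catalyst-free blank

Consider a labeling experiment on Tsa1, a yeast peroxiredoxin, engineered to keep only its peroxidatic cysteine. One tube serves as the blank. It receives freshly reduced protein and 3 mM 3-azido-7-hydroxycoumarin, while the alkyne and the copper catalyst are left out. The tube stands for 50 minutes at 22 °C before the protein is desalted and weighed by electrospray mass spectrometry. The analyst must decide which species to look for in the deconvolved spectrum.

The peaks in such a spectrum arise partly from chemistry that needs neither omitted ingredient. A highly reactive thiol can attack a millimolar aryl-type azide within an hour, expelling nitrogen and forming a sulfenamide. Looking only for unchanged protein is therefore insufficient. Calculate the adduct shift as the azide mass minus 28.01 Da, here 203.16 − 28.01 = +175.15 Da. Search below the parent as well, for a sulfur-loss species at −32.06 Da. Evidence is too sparse to predict their amounts with this dye, so measure a time course and confirm that blocking the thiol removes both.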